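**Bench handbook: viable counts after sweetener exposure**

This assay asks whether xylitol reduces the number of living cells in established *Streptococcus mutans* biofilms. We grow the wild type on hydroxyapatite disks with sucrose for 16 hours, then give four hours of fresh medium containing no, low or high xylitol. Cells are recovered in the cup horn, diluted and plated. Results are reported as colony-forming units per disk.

1. **Grow pilot disks at every dose.** Xylitol can make biofilms resist sonication even while slowing growth, probably through a surface lectin that grips the matrix. Settings established on untreated disks can leave clumps, which should plate as single colonies and mimic killing.
2. **Try 4, 8, 12 and 16 cycles at full amplitude.** Run 10 seconds on and 10 seconds off in ice-cold water to limit heating.
3. **Score at least three brightfield views per sample.** Divide the area in objects bigger than pairs by all cell area, since plates cannot reveal clumping. Thick clumps hold more cells than their area suggests.
4. **Let the hardest group to disperse set the routine.** This step matters most. Give every disk the fewest cycles that break up that group, so that handling is equal and sufficient.
5. **Verify low, similar clumping across doses and undiminished control viability.** Excess sonication can itself lower counts.
6. **Repeat the pilot when the strain, dose, biofilm age or instrument changes.** Toughening is documented in only one strain background, and sonicators differ.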